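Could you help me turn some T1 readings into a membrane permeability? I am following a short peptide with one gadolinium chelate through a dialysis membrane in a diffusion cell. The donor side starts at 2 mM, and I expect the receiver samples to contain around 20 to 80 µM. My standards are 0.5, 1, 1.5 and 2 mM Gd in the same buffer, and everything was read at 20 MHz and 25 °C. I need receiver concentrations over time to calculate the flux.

Normally you would fit 1/T1 against concentration and divide each receiver's excess rate by the slope, but that assumes your concentrated standards and dilute samples share one relaxivity. Peptide chelates can self-associate and tumble more slowly at millimolar levels. If that doubled your slope, your receiver concentrations and flux would come out at half their true size. Support for this effect is indirect and covers few peptides, so test yours.

First, make standards from a Gd-assayed stock at 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM. Repeat the buffer and lowest standards, where baseline error matters most.

Next, work out r1 = [1/T1(standard) − 1/T1(buffer)]/c for each, using seconds and mM, and graph it against log c with error bars.

If the values are constant, use your slope. If they rise, convert receiver readings with the dilute plateau value, or interpolate between standards that bracket them if there is no plateau.

Finally, recalculate the flux. Report the donor concentration with your permeability, because any assemblies there could also cross more slowly.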